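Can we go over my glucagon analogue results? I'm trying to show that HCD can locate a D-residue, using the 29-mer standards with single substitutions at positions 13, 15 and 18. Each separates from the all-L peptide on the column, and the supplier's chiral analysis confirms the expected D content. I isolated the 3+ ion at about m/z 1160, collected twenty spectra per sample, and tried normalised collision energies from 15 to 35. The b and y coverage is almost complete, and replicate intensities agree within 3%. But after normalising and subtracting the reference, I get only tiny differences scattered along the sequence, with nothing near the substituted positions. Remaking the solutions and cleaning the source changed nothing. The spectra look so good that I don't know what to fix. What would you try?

I'd change the precursor charge state. Your energy sweep only tested the 3+, which can give a complete ladder without revealing the D-residue.

1. Try the 4+ (about m/z 870) first. The best charge may vary with sequence, so compare the 5+ (696) and 2+ (1740) if present. If higher charges are weak, add 0.1% m-nitrobenzyl alcohol.
2. Start at 20% energy and sweep 15 to 30 in steps of two for the best contrast, since secondary fragmentation erases differences.
3. Normalise to summed fragment intensity and subtract the reference, keeping fragment charges separate. Look for the strongest significant gain in doubly charged y ions, typically one or two bonds C-terminal to the D-residue (y14 or y13 for position 15). D/L log ratios help with weak ions. Use all-L against all-L to set the noise threshold.

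Screen one standard first, then check that the signal moves with positions 13, 15 and 18. If nothing localises, digest and compare fragment retention times, or try fragment ion mobility.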